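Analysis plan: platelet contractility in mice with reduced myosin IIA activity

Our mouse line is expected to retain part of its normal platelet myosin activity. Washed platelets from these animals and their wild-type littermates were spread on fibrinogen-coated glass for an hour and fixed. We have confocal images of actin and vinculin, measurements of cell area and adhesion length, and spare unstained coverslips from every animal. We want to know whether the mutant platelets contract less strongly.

A platelet apparently needs little myosin activity to build a normal-looking cytoskeleton. Partial inhibition loosens the packing inside adhesions and bundles while barely altering their length or arrangement, so cell area and adhesion length will serve only as controls.

We will measure packing in three ways. STORM localisations of vinculin within adhesions will be clustered by DBSCAN, starting at a 17 nm radius and 15 points, to give cluster area and density (localisations divided by area). STED profiles across phalloidin-stained bundles will give background-subtracted integrated intensity divided by full width at half maximum. STED of myosin IIA will give median cluster intensity per cell. Weaker contraction predicts larger, sparser vinculin clusters, less actin per width and dimmer myosin clusters.

Littermates will be stained and imaged together with identical settings. We will average 20 to 50 cells per mouse, choosing regions blind, and compare animals.

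These predictions rest on limited drug evidence and need validation in mutant mice. We will pilot them alongside wild-type platelets given 3 µM blebbistatin or vehicle, and check force on microposts.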